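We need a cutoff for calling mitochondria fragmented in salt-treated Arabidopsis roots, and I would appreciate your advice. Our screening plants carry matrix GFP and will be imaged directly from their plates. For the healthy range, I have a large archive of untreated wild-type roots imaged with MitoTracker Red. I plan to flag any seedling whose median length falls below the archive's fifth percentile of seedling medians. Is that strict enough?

The source of the healthy range matters more than the percentile. Mitochondria can measure longer with MitoTracker Red than with GFP, so your cutoff could label perfectly healthy screening plants as fragmented. A large archive offers no protection when every entry was dyed.

First, grow the GFP line on control plates beside the salt plates, and leave both unstained. Keep root zone, cell layer, light exposure and segmentation the same.

Next, calculate each control seedling's median length and take the fifth percentile of those values. Try that cutoff on fresh controls, where roughly one in twenty should be flagged. Verify important hits with an outer membrane reporter.

Avoid converting the archive with a borrowed factor, as the scant evidence supports none. You can gauge your own discrepancy by comparing GFP lengths in dyed and mock-treated siblings, using 100 × (stained / mock − 1) on averaged seedling medians.

The dye could still reveal a dramatic salt response between identically stained groups, though you would want the reporter to establish how large it is.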